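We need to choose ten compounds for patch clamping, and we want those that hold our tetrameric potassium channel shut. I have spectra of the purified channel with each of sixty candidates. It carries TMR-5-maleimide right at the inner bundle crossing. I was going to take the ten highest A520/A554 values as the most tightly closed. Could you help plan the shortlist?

That ranking could select openers. Closely tethered rhodamines may stack better once a cramped gate relaxes, boosting 520 nm absorbance. This is not a proven general rule, so run known open and shut references first.

Then measure each compound's anisotropy with lightly labeled channel (0.05–0.1 dye per subunit) and heavily labeled channel (0.4–0.6). Nearby dyes exchange energy and depolarize, so shortlist compounds whose light-minus-heavy difference stays large, like the shut reference, under opening conditions. Set aside any that alter the light sample's anisotropy or either lifetime, because their scores cannot be read as proximity.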